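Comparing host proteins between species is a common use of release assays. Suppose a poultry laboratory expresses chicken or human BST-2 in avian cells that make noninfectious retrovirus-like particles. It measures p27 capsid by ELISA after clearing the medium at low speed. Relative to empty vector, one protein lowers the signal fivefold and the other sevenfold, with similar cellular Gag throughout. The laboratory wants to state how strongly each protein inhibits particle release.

A quick report of two similar, moderate inhibitors could understate both effects and hide a real difference between them. The assay counts soluble p27 together with particle p27. As tethering removes particles from the medium, the soluble portion can become the majority, and further restriction barely moves the reading. Reductions of five- to eightfold can thus accompany particle reductions nearer twenty- to fortyfold, and should be read as probable minimum effects.

To obtain the particle values, retain a sample of each medium and sediment equal volumes at 23,000 g for three hours. Determine the amount of p27 in the starting sample, sediment and overlying liquid, and check that none has gone missing. Define f as sedimented p27 divided by starting p27. For each protein, multiply the original fold reduction by f(vector) / f(BST-2), allowing for any difference in cellular Gag. Verify the result, and compare Gag processing, on an immunoblot of serially diluted pellets.

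Reports of this bias are inconsistent, so measure f in every condition. Where the values agree, the original ratios are adequate.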